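An agent tested only against its own absence collects credit for everything it does, including what any similar material would do.

Consider silencing a gene in fly neurons with an RNA hairpin. The energy sensor AMPK may become more active, but hairpins aimed at nothing can have that effect too, perhaps by occupying the silencing machinery. The informative control expresses a non-targeting hairpin.

Likewise, the Gal4 driver that turns on transgenes in larval fly muscle can by itself reduce responses to transmitter packets. The mechanism is unknown, but the remedy is clear: compare the transgene with larvae carrying the driver alone. Each good control retains everything except the feature of interest.

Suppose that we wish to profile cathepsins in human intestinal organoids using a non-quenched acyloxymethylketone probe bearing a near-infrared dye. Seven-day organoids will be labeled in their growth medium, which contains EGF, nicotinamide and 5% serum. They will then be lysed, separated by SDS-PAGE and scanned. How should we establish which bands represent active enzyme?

Here the feature of interest is the reactive warhead, and the dye and scaffold come along as the driver does. An unlabeled sample cannot reveal what they contribute, so it could let false targets into the profile.

Related Cy5 probes show where to look. In serum-grown cells, non-quenched versions label albumin without a warhead, producing a strong band near 66 kDa in both active and inactive amide lanes. The quenched version gives a weak band. Survival of this signal through SDS-PAGE is unexplained, so with another dye it is only a suspicion.

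To settle it, obtain the nonreactive amide analog with your own dye and scaffold. Apply it and the active probe at equal doses, starting at 1 µM for four hours, with and without an hour's pretreatment with 50 µM JPM-OEt inhibitor. Scan the whole gel, and admit only inhibitor-sensitive bands that the analog leaves dark.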